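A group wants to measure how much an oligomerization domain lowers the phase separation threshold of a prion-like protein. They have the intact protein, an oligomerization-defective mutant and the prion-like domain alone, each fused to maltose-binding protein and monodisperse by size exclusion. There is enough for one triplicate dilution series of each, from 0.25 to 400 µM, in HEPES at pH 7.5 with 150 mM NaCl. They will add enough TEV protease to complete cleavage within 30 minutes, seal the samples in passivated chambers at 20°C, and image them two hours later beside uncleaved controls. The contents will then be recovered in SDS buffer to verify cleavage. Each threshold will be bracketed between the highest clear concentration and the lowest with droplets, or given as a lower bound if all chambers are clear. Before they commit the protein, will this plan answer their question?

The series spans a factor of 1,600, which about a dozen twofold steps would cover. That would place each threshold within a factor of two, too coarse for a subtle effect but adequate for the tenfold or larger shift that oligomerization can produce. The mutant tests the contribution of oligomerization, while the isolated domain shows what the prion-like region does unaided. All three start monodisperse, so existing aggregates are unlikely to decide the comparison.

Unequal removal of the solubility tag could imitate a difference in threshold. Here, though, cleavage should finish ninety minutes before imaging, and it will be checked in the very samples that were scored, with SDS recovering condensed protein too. That recovery also destroys the only samples, so would a chamber that is clear at two hours have stayed clear? The cleavage rate cannot tell me. There is limited experimental evidence that weakly interacting constructs can remain clear for ten to twelve hours after losing the tag and then form droplets, probably because they nucleate slowly. Many proteins are much faster, but the mutant and isolated domain are the kind at risk. If they lag while the intact protein condenses promptly, the effect of oligomerization will be exaggerated. Even a lower bound could be false, since the threshold might lie among the concentrations scored as clear.

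I would not commit the protein to the two-hour endpoint. The group should keep the chambers sealed at 20°C and compare all three constructs at a common time of at least twelve hours. They should image again at twenty-four hours, waiting longer if the lowest concentration with droplets is still falling, and confirm that late objects are round droplets rather than aggregates. Only then should they add SDS, reporting the brackets as apparent thresholds at the stated time.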